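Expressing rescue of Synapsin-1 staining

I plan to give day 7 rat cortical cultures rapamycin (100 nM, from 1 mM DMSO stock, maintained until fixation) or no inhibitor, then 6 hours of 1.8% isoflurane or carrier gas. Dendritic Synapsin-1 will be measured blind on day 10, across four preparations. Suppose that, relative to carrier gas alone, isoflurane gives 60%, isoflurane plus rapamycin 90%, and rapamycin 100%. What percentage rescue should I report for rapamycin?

Percentage rescue is the fraction of the isoflurane deficit removed by treatment. Isoflurane lowers staining from 100% to 60%, a deficit of 40 percentage points. With rapamycin present, it lowers staining from 100% to 90%, leaving a deficit of 10 points.

One possible complication is that rapamycin brings DMSO with it, so a solvent effect over three days could be credited to the drug if the other cultures receive none. However, diluting 1 mM to 100 nM leaves only 0.01% DMSO, tenfold below the 0.1% commonly used in neuronal cultures. To explain the result, that trace would have to restore 30 points under isoflurane while apparently doing nothing under carrier gas. This is very unlikely, although matching the vehicle is easy.

Rapamycin could also shift Synapsin-1 independently of the anaesthetic, since mTOR influences synapse development. That would change the appropriate baseline for the combined treatment. Here rapamycin alone gives 100%, so both comparisons share a baseline and no adjustment is needed.

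The figure to report is therefore 75% rescue, calculated as (90 − 60)/(100 − 60) × 100. Suitable wording would be: "Rapamycin prevented 75% of the isoflurane-induced reduction in dendritic Synapsin-1 staining, which was 90% of the carrier-gas control with rapamycin and 60% without it; rapamycin alone left staining unchanged."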